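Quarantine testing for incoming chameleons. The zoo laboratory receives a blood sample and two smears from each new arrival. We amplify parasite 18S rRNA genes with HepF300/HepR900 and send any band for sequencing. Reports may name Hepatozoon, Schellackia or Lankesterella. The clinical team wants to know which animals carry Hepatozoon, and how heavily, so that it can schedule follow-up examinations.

1. Report a Schellackia or Lankesterella sequence as that genus found, with Hepatozoon pending. The primers prefer these eimeriorinids, so a chameleon carrying both kinds can appear singly infected.

2. Resolve pending cases with hemogregarine-specific HEMO PCR or melt-curve qPCR before issuing "not detected." Visible gamonts establish hemogregarine infection, but blank smears cannot exclude a light one.

3. Use qPCR on every arrival when possible, because conventional PCR misses low burdens. For comparable counts, use DNA at 10 ng/µl and plasmid standards spanning 5 to 500,000 copies. Set the cutoff where replicates begin diverging by over one cycle.

4. Compare melt curves with our controls and sequence samples showing a second peak, which may indicate co-infection. Give no burden for mixed samples, as both products add signal.

5. Combine the methods and accept any verified positive, since each misses infections. Finding only Hepatozoon does not rule out eimeriorinids.

6. Validate the workflow on deliberately mixed templates, because support for the masking effect is slim and its strength is unknown.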